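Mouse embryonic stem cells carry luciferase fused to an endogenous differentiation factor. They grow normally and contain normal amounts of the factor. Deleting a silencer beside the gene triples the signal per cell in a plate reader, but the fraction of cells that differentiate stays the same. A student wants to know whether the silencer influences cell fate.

**What would most people try first?** They would score more luciferase clones, but every clone shares the same fusion.

**Why could that mislead?** Luciferase may weaken the factor enough that even an excess cannot trigger differentiation. Normal growth and abundance do not establish full activity.

**What should the student do?** The student should make the identical deletion in untagged cells, keep both parents, and confirm similar mRNA changes. Luminescence then measures expression, while the untagged pair settles cell fate. Scoring both pairs together reveals whether this particular tag interferes.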